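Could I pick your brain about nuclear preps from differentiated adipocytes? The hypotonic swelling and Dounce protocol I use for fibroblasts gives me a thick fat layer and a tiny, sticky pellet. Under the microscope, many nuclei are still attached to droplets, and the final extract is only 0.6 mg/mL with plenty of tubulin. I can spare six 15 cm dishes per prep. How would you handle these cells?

I would switch to detergent-assisted lysis, because your nuclei are probably floating away with the fat.

Scrape all six dishes into 10 mL of 250 mM sucrose, 10 mM HEPES pH 7.9, 10 mM KCl, 3 mM magnesium chloride and 0.1% NP-40, with DTT and protease inhibitors. After five minutes on ice, give 10 to 15 loose-pestle strokes. If droplets remain attached, try 0.2% NP-40 before more strokes, since stickiness suggests ruptured nuclei.

Spin at 1,000 g for 10 minutes, remove the fat, transfer the pellet to a clean tube and wash twice. If tubulin persists, pellet through a 1 M sucrose cushion.

Extract for 30 minutes in about one pellet volume at 0.42 M final NaCl to keep it concentrated, then clarify. Blot each fraction for lamin and tubulin to locate any losses.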